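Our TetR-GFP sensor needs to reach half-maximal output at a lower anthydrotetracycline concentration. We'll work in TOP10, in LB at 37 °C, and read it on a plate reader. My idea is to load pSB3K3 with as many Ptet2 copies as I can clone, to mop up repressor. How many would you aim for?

Aim for a short array of tetO sites alone, which is a stronger decoy than Ptet2 repeats holding equally many operators. Try 5, 10, 20 and 40, using varied 10–30 bp spacers and a downstream terminator, with sigma factor binding elements omitted. Titrate each alongside empty pSB3K3. The midpoint falls over the first few dozen repeats, but don't count on further gains. Added sites raise leak and reduce fold induction, and a few hundred can flatten the response. Stop at the smallest array that meets your target.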